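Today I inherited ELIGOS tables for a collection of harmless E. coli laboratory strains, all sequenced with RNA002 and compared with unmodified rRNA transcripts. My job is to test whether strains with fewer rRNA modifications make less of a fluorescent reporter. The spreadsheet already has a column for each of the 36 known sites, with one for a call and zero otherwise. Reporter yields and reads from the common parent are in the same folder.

I must first recode zeros as undetermined wherever the identically processed parent also lacks a call, or coverage is thin. Otherwise my predictor will count detection failures as missing modifications.

I expect to set aside m6A1618, m4Cm1402 and the three m5C columns. I cannot discard m6A wholesale, though, because A2030 is ordinarily visible, and a zero there suggests reduced RlmJ activity. Findings elsewhere are mixed, so I will check every column against our parent.

I'll tune the cutoffs on its known sites, beginning with an odds ratio of at least 2.5 and an adjusted P no higher than 0.00001, and allowing five bases either way. For each remaining zero, I'll examine the error rate. Transcript-like means probable loss, intermediate means possible reduction, and parent-like means a likely cutoff artefact. These will stay as categories because the rates are only semiquantitative.

Then I can compare reporter yields, limiting my conclusions to assessable sites. Any site driving an association will need its gene and promoter examined and a site-specific assay.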